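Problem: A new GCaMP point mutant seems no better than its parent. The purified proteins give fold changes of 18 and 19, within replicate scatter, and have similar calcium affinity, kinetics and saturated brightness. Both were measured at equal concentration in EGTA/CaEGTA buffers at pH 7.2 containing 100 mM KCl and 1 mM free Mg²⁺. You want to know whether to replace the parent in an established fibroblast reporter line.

Keep the parent. A tie can mislead when it comes from magnesium-free buffers, because millimolar Mg²⁺ can increase calcium-free fluorescence severalfold without affecting the maximum, and one mutation can greatly alter that increase. Such data call for remeasurement before a variant is rejected.

Your buffers already contained 1 mM free Mg²⁺, close to the cytosolic level, so both fold changes include this effect. Compare the saturated-to-calcium-free ratios as usual. With range, affinity, speed and brightness all alike, these measurements give no reason to rebuild the line.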